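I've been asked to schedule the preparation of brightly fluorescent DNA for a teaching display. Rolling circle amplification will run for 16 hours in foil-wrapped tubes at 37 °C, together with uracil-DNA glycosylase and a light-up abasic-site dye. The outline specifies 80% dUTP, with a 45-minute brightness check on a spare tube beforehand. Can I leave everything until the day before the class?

Bleaching overnight would be the obvious concern, but the foil takes care of that.

I'm less comfortable with using nearly the maximum of something without trying a small amount. Beyond a certain point, extra input can interfere with the result it was meant to improve. Surplus capture beads do this in transfer RNA analysis, where they lower the signal, possibly by hindering digestion.

My surplus would be uracil, which probably packs the dyes so closely that they quench. The spare tube would look encouraging, and I'd go on to make a needlessly faint batch. The beads can't tell me about timing, but in this chemistry high fractions are ahead for only about 100 minutes. Over a long incubation, those below roughly 2% are brighter.

So I'll book two extra nights. On the first, I'll follow 0, 0.5, 1, 2, 10 and 80% for 16 hours, keeping dUTP plus dTTP at 1 mM, and compare endpoints after subtracting the dUTP-free tube. On the second, I'll repeat the best fraction and those on either side. For now, I'm pencilling in 1%.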